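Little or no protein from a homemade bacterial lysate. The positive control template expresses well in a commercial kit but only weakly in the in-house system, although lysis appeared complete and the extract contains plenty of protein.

The likeliest problem is that the magnesium and potassium levels don't suit this extract, since the optimum shifts with each prep. First, though, check that the kit's control is compatible. A T7 template needs extract from an induced DE3 strain or added T7 RNA polymerase, and linear DNA needs protection with GamS in an E. coli lysate. Using a GFP plasmid at 5 to 10 nM, titrate magnesium glutamate from 4 to 20 mM in 2 mM steps, then potassium glutamate from 50 to 200 mM. Start with 10 µL reactions at 30 °C and about 10 mg/mL final extract protein, leaving plenty of headspace for oxygen.

Next most likely is an extract with poor translation activity, which a protein assay won't reveal. Late harvesting and heating during lysis are the usual reasons, and pushing for complete lysis can do harm. Harvest in mid-log phase, around OD600 2 to 3 in well-aerated 2xYTPG, keep everything cold, and compare your present lysis treatment with half as much. Try part of the prep with a 60 minute runoff at 37 °C and a second spin, then flash freeze single-use aliquots.

The third suspect is the reaction mix. Remake the energy substrate and NTP stocks, neutralize them, and make sure that poorly soluble amino acids such as tyrosine aren't being left behind in the tube.

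The quickest way to separate these is to run the magnesium series alongside a reaction with added T7 polymerase and one with a few micrograms of purified reporter mRNA. Rescue by either points to transcription. If the kit supplies its extract and mix separately, also cross them with yours, trying a few magnesium levels, and see which component the failure follows.

If your extract stays weak in a good mix, make a fresh batch from BL21 Star (DE3), induced with 1 mM IPTG at about OD600 0.6. Keep some kit in reserve as a benchmark for each new prep.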